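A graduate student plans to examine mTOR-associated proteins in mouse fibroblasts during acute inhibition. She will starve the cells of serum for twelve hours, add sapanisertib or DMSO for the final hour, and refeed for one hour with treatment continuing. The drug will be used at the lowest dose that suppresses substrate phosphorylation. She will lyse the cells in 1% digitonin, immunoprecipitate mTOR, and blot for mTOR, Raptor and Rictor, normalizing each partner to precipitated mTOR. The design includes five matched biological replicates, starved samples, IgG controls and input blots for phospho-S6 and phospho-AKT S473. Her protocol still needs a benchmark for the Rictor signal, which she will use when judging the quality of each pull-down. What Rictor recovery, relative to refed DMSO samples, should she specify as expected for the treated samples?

Sapanisertib competes with ATP at the mTOR active site, so it inhibits both mTORC1 and mTORC2. It is tempting to reason that losing AKT S473 phosphorylation should mean losing Rictor from the pull-down. However, Rictor is held to mTOR by extensive protein contacts, supported by SIN1, and those contacts do not require catalysis. An inhibited complex can remain fully assembled.

The familiar loss of Rictor after prolonged rapamycin has a different cause. Rapamycin bound to FKBP12 captures free mTOR and obstructs the assembly of new mTORC2, so the complex declines as old copies turn over. Sapanisertib does not work that way. It does reduce translation, but two hours of exposure should be too short to deplete much of an existing, fairly stable complex. The twelve hours of starvation are shared by both groups and cannot explain a difference between them.

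Now consider what happens between the dish and the blot. Digitonin is mild enough that it should preserve the complexes, although some membrane-bound mTOR may be left in the pellet when the lysate is cleared. A loss common to both groups cancels in the comparison, and dividing by precipitated mTOR corrects for uneven bead recovery. The drug could change how much mTORC1 sits on lysosomes and thereby shift the mixture extracted, but that gives no grounds for predicting a particular fall in Rictor. Inhibitor may also wash off the beads, which should matter little if assembly does not depend on it. Finally, Rictor may lose phosphates and run slightly faster, but it is still the same protein and belongs in the measurement.

There is also a difference between an expectation and a rule for rejecting samples. Rictor association is one of the things she is measuring. If she discards treated pull-downs because they miss a target, she could discard a real drug effect. Her five matched replicates will show how much scatter is ordinary.

She should specify an expected Rictor to mTOR ratio of about 100% of the matched refed DMSO value. We can be fairly confident that there will be no large loss, though a modest shift is possible. A treated pull-down that departs from this value should still be kept if mTOR recovery is good, the IgG control is clean and its DMSO partner shows clear Rictor.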